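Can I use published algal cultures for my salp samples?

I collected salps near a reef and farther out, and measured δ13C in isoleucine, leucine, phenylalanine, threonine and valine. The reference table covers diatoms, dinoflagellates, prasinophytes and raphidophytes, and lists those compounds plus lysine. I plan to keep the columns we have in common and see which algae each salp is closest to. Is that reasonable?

Yes, go ahead. Keeping only shared columns causes trouble with these algae when it removes isoleucine, because diatoms then blur into prasinophytes. You measured isoleucine, and all four groups remain separable without lysine.

For every salp and culture, subtract that sample's mean over your five amino acids from each value. Drop one redundant centred column, train a linear discriminant model on the cultures, inspect its cross-validated confusion matrix as usual, and classify the salps. Read the labels as resemblance, and flag animals lying far from every cluster.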